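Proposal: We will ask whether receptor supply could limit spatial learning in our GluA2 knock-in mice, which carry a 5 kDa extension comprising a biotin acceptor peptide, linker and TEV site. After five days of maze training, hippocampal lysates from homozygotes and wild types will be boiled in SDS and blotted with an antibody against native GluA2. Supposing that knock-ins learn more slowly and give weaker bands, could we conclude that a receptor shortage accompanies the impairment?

Review: The argument treats signals from an engineered protein and a natural one as interchangeable. Where an alteration affects how a molecule is detected, every subject carrying it shares the error, which then correlates convincingly with any real consequence of that alteration.

Here the extension smears the GluA2 band, by an unknown mechanism, and can produce a significant apparent deficit at normal abundance. Slow learners could thus have weak bands and a full complement of receptors, sending the project after a shortage that does not exist.

Abundance should be judged after cleaving the tag. Postpone the boiling and SDS, and omit cysteine-alkylating inhibitors, since all three inactivate TEV. Divide each lysate of both genotypes into protease and mock portions. Start with one part TEV to fifty parts protein by mass, for an hour at 30°C, increasing either until the tag signal is gone. Blot the four conditions together. Claim a shortage only if the cleaved knock-in samples remain low and immunostaining agrees.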